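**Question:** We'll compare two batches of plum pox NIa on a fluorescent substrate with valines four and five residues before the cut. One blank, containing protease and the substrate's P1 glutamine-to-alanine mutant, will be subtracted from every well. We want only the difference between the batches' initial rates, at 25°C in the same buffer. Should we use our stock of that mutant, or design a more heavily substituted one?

**Best answer:** A minimally changed substrate is standing in for zero, and such blanks can retain activity. Yours might: with a second valine there, NIa can still cut, probably one residue upstream, just before the new alanine. The blank would then read high and every corrected rate low.

For that to mislead you, however, the blank's value must affect the quantity you report. You subtract the same number from both batches, so it cancels exactly: (A − blank) − (B − blank) = A − B. A perfectly resistant substrate would give the same answer.

Use the mutant you have. Run both batches on the normal substrate as planned, and report the difference in initial rates with its uncertainty.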